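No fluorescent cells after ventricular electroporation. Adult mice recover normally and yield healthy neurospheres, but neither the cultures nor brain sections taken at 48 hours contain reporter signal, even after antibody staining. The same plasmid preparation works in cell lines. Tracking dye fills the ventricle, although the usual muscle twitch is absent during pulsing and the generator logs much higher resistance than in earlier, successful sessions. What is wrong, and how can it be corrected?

Most likely, too little current is reaching the brain. High resistance and no twitch point to poor electrode contact or a broken circuit, while your controls largely clear the plasmid and injection.

Start with contact. Clip the fur, wet the skin with saline, apply fresh conductive gel and hold the paddles firmly against the head. Check that nobody has substituted ultrasound gel, which can conduct poorly, and keep the two gel patches separate. Next, clean off any dried residue on the electrodes and look for a loose connector or broken lead, especially near the handle.

To distinguish these, pulse with the paddles a fixed distance apart in saline. Low resistance implicates contact with the animal. If it stays high, disconnect the leads and check their continuity with a multimeter while flexing them. If replacement leads and electrodes also fail, borrow a generator and have yours serviced.

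Compare the program with a successful session, too. Typical adult settings are five 50 ms pulses at about 200 V, one second apart, with the positive paddle beside the targeted lateral wall. Don't raise the voltage to compensate, since restored contact could cause injury.

Then try two mice, confirming that the twitch and previous resistance return, and examine sections at 48 hours before committing a cohort.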